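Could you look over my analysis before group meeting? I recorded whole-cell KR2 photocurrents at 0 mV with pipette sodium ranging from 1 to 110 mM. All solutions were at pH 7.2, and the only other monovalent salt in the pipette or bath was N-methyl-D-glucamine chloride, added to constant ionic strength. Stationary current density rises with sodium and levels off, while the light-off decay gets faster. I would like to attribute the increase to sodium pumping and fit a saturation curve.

Your reading is sound. Sodium titrations can mislead when potassium is the replacement, since KR2 pumps it weakly, or when the spectral O signal stands in for transport. You measured current directly and used N-methyl-D-glucamine, which is not transported, so neither concern applies. Fit current density to I = I₀ + ΔI[Na⁺]/(K + [Na⁺]), where I₀ is the baseline and ΔI the maximal increase. Report K as the apparent half-saturation constant at your voltage and pH. Reports on KR2's ion dependence vary between labs, so check the curve against your own residuals as usual.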